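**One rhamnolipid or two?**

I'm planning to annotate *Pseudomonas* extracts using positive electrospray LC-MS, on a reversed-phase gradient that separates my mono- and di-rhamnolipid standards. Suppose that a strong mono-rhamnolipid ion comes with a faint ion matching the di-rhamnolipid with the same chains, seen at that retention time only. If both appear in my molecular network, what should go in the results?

**Best answer**

Overlay the two ion traces, which are 146.058 Da apart, and confirm that the heavier has no peak of its own. A genuine pair should separate on your gradient.

An Arctic *Pseudomonas* gives this very pattern, network nodes included, yet its purified peaks contain only mono-rhamnolipid as far as NMR can detect. Rhamnose addition during electrospray is likely but unproven. Networking cannot establish that a molecule preceded ionization, and calling the heavier ion the parent could cost you your main product. Report the mono-rhamnolipid, and flag its faint companion as a suspected artifact.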